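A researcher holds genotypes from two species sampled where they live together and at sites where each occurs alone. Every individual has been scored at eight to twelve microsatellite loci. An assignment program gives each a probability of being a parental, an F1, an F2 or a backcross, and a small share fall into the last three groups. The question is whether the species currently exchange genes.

Assignment depends on how common an individual's alleles are in each species. Microsatellites are scored by length, and recurrent mutation produces the same lengths in both. Across few loci, some pure genotypes will by chance fit a hybrid class best, even in a converged run.

If this happens with probability f, then N pure individuals yield about N × f calls, with a binomial standard deviation of √[Nf(1 − f)]. For NewHybrids with about ten loci, f can be near 0.1, enough to invent a whole hybrid zone. Support for that value is narrow, and stricter cutoffs or diagnostic loci may lower it. The steps follow from this reasoning.

1. Allele frequencies vary geographically, so assemble pure references of both species from near and far from the overlap.
2. Measure f, which matters most. Simulate parentals, F1s, F2s and backcrosses from the references and apply your real settings. Divide parentals called hybrids by all parentals simulated. An observed count compatible with N × f, allowing also for uncertainty in f, leaves hybridization unproven.
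3. Programs err differently, so compare individuals with Structure at K = 2. Because it misses some true hybrids, leave calls unique to NewHybrids undecided.
4. True ancestry cannot depend on who else is analyzed. Rerun on subsets and with and without references, and distrust shifting calls.
5. Coincidences average out over many loci, so type suspects and references at thousands of SNPs. Recent hybrids should be admixed and intermediate on the principal component dividing the species.
6. To distinguish old from ongoing exchange, order the populations as distant A, contact-zone A, contact-zone B and outgroup. Calculate D = (ABBA − BABA)/(ABBA + BABA), where ABBA counts derived alleles shared by the second and third populations, and BABA those shared by the first and third. Test it by block jackknife. Current local flow predicts positive D, while equal sharing suggests older exchange or none. Mitochondrial mismatches cannot settle this alone.

Pending confirmation, call the hybrids putative and draw no conclusions about fertility or incomplete isolation. An absence of SNP admixture in shared habitat supports strong isolation.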